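## A reporter can mispredict your vector's labeling

Two AAVs with the same capsid and promoter can label very different cells when their cargos differ. In mice given intravenous AAV-PHP.eB just after a stroke, about half the cells labeled by a GFP-only vector are endothelial a week later. With NeuroD1-GFP, only about 1% are, and most are neurons. A reporter-only pilot therefore overestimates the endothelial share of labeled cells roughly fiftyfold, enough to wreck a planned cell sort.

Injury matters too: in healthy animals, only a few percent of reporter-labeled cells are endothelial. Be alert whenever a reporter stands in for a different construct delivered through the blood to injured tissue.

## Why the vessel labeling drops

NeuroD1-GFP gives less vascular GFP even when expression is restricted to endothelium in uninjured animals, so this cargo can lower vessel labeling without shrinking a lesion or being expressed in neurons.

One possible explanation is that injury traps the vector in endothelium and the cargo restores crossing by changing endothelial gene expression. Alternatively, the therapeutic cassette may simply make less GFP, leaving vessels below detection.

## Map the real construct in injured animals

Before relying on a reporter, give it and the therapeutic construct to separate groups of about three injured animals at your planned dose, route and time. At day 7, compare GFP with CD31 for endothelium, NeuN for neurons, and the cargo itself in matched lesion regions. Include a healthy reporter group to show what injury contributes.

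A workable schedule for fuller mapping is day 3, day 7 and your endpoint. The therapeutic vector labels some endothelium at day 3 that is nearly absent by day 7.

When expression is restricted to endothelium in uninjured animals, that tissue contains cargo RNA despite reduced GFP. Before calling endothelium negative, one workable approach is to isolate it regardless of GFP and measure that RNA.

If you plan to sort labeled cells, first try sizing pools from each vector's own pilot, and confirm yields by cytometry.

## Where the mismatch holds

For this vector pair, the mismatch is present at days 3 and 7, though it is only about fourfold at day 3. Both vectors mainly label neuron-like cells in the uninjured hemisphere. Both also mainly label neurons about a month after stroke when injected directly into the brain on day 3.

Whether other cargos, capsids, injuries or species show the mismatch is uncertain, so run the comparison for those too. If your experiment depends on which cells an intravenous vector labels after injury, pilot the actual construct in the actual disease model before committing the main cohort.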